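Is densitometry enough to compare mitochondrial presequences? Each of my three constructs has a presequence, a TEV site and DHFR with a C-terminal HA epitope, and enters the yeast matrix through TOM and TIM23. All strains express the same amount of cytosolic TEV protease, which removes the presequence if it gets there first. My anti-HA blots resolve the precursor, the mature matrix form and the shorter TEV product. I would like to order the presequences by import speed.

Yes, go ahead with densitometry. The question to ask of any such race is whether cutting ends once the cargo is inside. With peroxisomes it may not, because they admit folded proteins with their binding partners, and a protease can probably come along. People then have to score the location of a fluorescent fragment instead.

Your cargo goes through TOM and TIM23, which thread it in as an unfolded chain. A bound, folded TEV molecule cannot follow, so the bands preserve the outcome of the race.

Harvest under denaturing conditions to prevent cutting in the lysate, and quantify unsaturated bands after background subtraction. Divide the mature band by the sum of the mature and TEV product bands. Leave the precursor out, since its fate is undecided, but note any buildup, which could signal saturated import. Use a strain without TEV to identify the mature band, and a construct without a presequence to confirm efficient cutting. At your matched protease level, a higher mature fraction across replicate cultures means faster import.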